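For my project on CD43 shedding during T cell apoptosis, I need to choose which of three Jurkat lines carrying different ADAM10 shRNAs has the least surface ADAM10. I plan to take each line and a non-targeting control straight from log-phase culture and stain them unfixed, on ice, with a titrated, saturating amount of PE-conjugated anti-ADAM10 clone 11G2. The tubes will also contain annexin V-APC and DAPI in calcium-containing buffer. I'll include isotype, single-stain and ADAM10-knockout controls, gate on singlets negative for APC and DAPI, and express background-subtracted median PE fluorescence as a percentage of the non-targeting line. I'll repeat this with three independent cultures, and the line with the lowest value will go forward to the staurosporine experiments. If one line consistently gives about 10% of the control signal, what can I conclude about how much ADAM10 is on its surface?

On intact, cold cells, PE fluorescence comes from antibody bound to the outside, so what we need to settle is whether a tenth of the binding means a tenth of the protein. With the same conjugate at saturation, binding should scale with the number of accessible ADAM10 molecules. Ice suppresses internalization and shedding during the stain, and because Jurkats grow in suspension and you aren't fixing them, neither trypsin nor fixative can damage the epitope.

Dying cells would be my next concern. Leaky ones admit antibody to intracellular ADAM10 and bind it nonspecifically, while apoptotic ones can change their surface proteins. A somewhat toxic hairpin could distort the result either way, but your annexin V and DAPI gate removes those cells, and you have the calcium that annexin needs. The singlet gate stops pairs of cells from inflating the signal.

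Down at 10%, autofluorescence and nonspecific binding could be a sizeable part of the raw reading. Your knockout shows what a cell without ADAM10 looks like, so it gives you the right background to subtract, and the single stains handle spillover. Could the protein be present but hidden from 11G2? The hairpins reduce the message without altering the protein sequence, and all the lines share a parent, so there is little reason for the epitope to be masked in just one. Nor would a modest difference in cell size explain a tenfold drop.

Your median describes the typical viable cell, which is a sensible basis for choosing a line, and agreement across three cultures makes a staining accident unlikely. It doesn't tell you that CD43 shedding will fall by the same proportion, since the remaining enzyme can cleave many substrates, but that is what the next experiments will examine.

You can conclude with good confidence that a typical live cell of that line carries about a tenth as much surface ADAM10 as the non-targeting control, a reduction of roughly 90%. If it is the lowest of the three, take it forward to the staurosporine experiments.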